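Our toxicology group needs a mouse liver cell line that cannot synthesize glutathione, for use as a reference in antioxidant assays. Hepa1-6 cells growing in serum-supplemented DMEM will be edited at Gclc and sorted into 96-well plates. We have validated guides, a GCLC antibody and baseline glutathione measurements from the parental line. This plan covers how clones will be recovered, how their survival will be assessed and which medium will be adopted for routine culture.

The key decision is to clone in reduced glutathione (GSH) and β-mercaptoethanol together. GCLC-null pancreatic cancer cells die largely by apoptosis, so ferroptosis protection misses their main cause of death. GSH ethyl ester cannot be assumed to restore their GSH, and plain GSH alone supports short-term growth but almost no colonies. The evidence is narrow and laboratories disagree, so we will test whether this applies to mouse liver cells.

1. We will dissolve GSH freshly in water and add 0.92 mg per mL of medium, giving 3 mM. We will dilute 55 mM β-mercaptoethanol stock 1:550, giving 100 µM. These are working doses and may not be optimal.
2. Both will be present from sorting through expansion and maintenance. As untested precautions, we will start at transfection and refresh every two to three days. A healthy pool will not justify omitting them, because wild-type neighbors partly rescue knockouts.
3. We will retain small, late colonies, since even supplemented knockouts grow poorly.
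4. Sequencing and immunoblotting will confirm each knockout. Intracellular GSH is expected to remain depleted, so that reading alone will not determine the medium.
5. Any alternative medium, including β-mercaptoethanol alone, will be compared with the combination by seeding 1,000–3,000 knockout cells per 60 mm dish and counting colonies at days 10 and 17. Four-day growth overestimates rescue and will not be accepted as evidence.
6. We will withdraw the supplements and follow viability and BODIPY C11 oxidation for 96 hours, with a ferroptosis-positive control. Cultures will receive no addition, the combination, 10 µM vitamin E or 20 µM of the caspase inhibitor Q-VD-OPh.

We expect full survival with the combination, partial rescue with Q-VD-OPh and none with vitamin E. If lipid peroxides instead rise and vitamin E rescues, we will add ferroptosis protection.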